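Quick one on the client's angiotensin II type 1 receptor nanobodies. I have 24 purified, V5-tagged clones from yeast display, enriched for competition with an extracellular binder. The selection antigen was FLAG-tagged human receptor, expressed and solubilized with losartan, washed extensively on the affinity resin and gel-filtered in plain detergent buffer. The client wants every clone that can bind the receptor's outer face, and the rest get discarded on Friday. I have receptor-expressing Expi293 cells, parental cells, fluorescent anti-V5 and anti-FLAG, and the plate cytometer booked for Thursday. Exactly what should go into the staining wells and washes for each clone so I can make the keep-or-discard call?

A negative on Friday is irreversible, so I need the cells to present whatever the yeast actually saw. Intact cells restrict staining to the outer face, and parental cells expose stickiness. Detergent could have revealed surfaces that a membrane hides, but clones needing those aren't what the client wants. FLAG binders are conceivable, though enrichment for extracellular competition makes them a minor worry, and they wouldn't cost me a good clone.

Losartan bothers me more. It was there to stabilize the receptor, but it also occupies a pocket opening onto the very face I selected against. Extensive washing and gel filtration ought to remove a reversible ligand, yet I never measured occupancy, and a lipophilic drug can linger in micelles and rebind concentrated receptor. Some clones may therefore recognize the losartan-bound surface and look dead on untreated cells. Adding it everywhere would risk losing clones that need an empty pocket. I need both states, and because losartan dissociates from cells, it must stay in the washes and secondary stain.

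Anti-FLAG also does more than report expression. On an extracellular tag, a whole antibody could obstruct a nearby nanobody, so I'll put it in separate wells. Anti-V5 goes on after the nanobody has bound, and cold staining limits internalization. Yeast avidity may have rescued weak binders, which argues for a generous concentration and quick washes.

Stain receptor and parental cells with 1 µM of each clone in cold PBS/BSA, both with 10 µM losartan and with vehicle. Wash twice, add anti-V5, wash twice and read, maintaining losartan throughout its arm. Include no-nanobody wells and separate anti-FLAG expression wells. Keep anything staining above matched parental and no-nanobody backgrounds in either arm, and discard the rest. Losartan dependence is an unproven risk, but plausible enough to cover.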